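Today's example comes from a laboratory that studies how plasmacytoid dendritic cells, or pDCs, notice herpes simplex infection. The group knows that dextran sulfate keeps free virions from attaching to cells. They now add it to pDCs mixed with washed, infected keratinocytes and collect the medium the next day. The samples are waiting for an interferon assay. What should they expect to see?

You cannot promise a fall, because their expectation comes from free particles. Virions held in an intact surface matrix may be shielded from competition, and a long, charged polymer may stick that matrix to the pDC. With HTLV-1, heparin can raise both contacts and interferon without detectably changing transmission. That evidence is thin, bridging is inferred, and herpes may differ. So compare treated and untreated wells within each donor. Image conjugates at 4–5 hours, measure interferon at 20–24 hours, and assay transmission separately. If contacts and interferon rise while responses to a soluble TLR7 agonist hold steady, suspect adhesion.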